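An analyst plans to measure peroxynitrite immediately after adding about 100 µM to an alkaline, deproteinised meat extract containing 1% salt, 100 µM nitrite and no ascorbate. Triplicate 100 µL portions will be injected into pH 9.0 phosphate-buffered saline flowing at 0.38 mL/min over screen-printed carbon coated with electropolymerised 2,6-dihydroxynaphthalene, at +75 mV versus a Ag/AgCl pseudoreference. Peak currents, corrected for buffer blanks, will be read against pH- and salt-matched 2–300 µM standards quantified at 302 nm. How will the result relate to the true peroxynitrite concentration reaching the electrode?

The result should closely match the true peroxynitrite concentration reaching the electrode, within ordinary calibration and injection error.

The coated electrode responds to peroxynitrite at a very low applied potential, and about 100 µM lies well within the calibrated range. Matching pH and salt keeps both the form of peroxynitrite and the chloride-sensitive pseudoreference potential comparable between samples and standards. Both also undergo the same dispersion in the flow.

Nitrite is present at about the same concentration as the analyte, and a buffer blank would not remove its signal, so it would matter if it were oxidised at a comparable rate. However, nitrite oxidation on carbon needs roughly +0.7 to +0.9 V versus Ag/AgCl. At +75 mV, the electrode is at least 0.6 V short of that, so nitrite contributes negligible current. Ascorbate, which can react at low potentials, is absent.

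Alkaline conditions and immediate injection also limit decomposition, so the triplicates should read near 100 µM, with any modest shortfall mainly reflecting real loss before detection.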